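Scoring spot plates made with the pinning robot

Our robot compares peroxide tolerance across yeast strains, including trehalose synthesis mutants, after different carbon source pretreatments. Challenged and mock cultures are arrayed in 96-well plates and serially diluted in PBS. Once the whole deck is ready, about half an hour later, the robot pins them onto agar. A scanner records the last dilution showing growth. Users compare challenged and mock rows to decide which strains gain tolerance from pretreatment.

A spot reports only cells that survived both the challenge and the dilution plate. PBS can kill tps1Δ cells within 20 minutes, apparently osmotically. Mock rows cancel this only if they lose the same fraction as challenged rows, and injury or pretreatment may break that equality.

1. Run a recovery deck first, placing every strain and treatment in PBS, growth medium and 1 M sorbitol for the full deck time. Spread aliquots and divide colony counts by those from medium, because spots can miss modest losses.
2. Fill all dilution and wash wells with sorbitol if it recovers cells well, so that controls and mutants are handled alike. Retain PBS only if no group loses viability.
3. Array matched prototrophs and lower the peroxide dose for sensitive strains, so that shifts in either direction remain visible.
4. Pin promptly to limit waiting, and score pretreatment effects within a strain at a single dose.
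5. Redo unvalidated PBS runs before ruling a gene out. The size of the loss is not established across conditions, so old scans cannot simply be adjusted.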